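At first glance I would have binned root DNA with terrible absorbance ratios. Wrongly, it seems: soil-kit extracts can still amplify fungal targets, since substances that absorb ultraviolet light needn't block polymerase once diluted. A trial PCR is what decides.

I also read that antibodies to the Akt kinase's target motif recognise incomplete versions of it. Anyone listing only full matches misses real sites, and may find the band surviving mutation of the supposed sole target. Both criteria describe ideal positives and shut out working ones.

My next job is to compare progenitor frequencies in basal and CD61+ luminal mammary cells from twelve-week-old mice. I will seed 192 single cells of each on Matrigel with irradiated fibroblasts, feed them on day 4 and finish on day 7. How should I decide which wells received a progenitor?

An obvious organoid would be my clean ratio or perfect motif, and a tiny clone my overlooked positive. Luminal clones run small, so by eye I would lose about half of them and might announce a basal advantage that isn't there.

My equivalent of the trial PCR is replating. I'll note appearances without fixing, then transfer each dissociated well, blanks too, into adherent colony medium with feeders. I need 5% oxygen and 10 µM Y-27632, or I'll underdetect basal colonies instead. After 6–7 days, any epithelial colony makes its source well positive. Frequency goes in one column, and colonies per clone, corrected for the fraction plated, in another.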